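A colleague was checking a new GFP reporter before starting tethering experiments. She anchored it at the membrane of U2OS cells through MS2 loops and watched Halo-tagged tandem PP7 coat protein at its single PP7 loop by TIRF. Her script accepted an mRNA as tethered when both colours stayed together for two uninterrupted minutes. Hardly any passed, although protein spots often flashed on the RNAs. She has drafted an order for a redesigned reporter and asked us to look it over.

Hold the order, because a working reporter would fail this test. Tandem PP7 coat protein binds tightly in a tube, but in cells it leaves a loop within seconds and other copies follow. The flashes are probably the recruitment she wanted.

She should call an mRNA positive after just one colocalisation of 8 s or longer during a 5 min movie. Suitable settings are about 100 nM far-red Halo ligand and a frame every 2 s, with 500 ms for protein and 300 ms for RNA. She should report fractions from cells with more than 15 mRNAs and include a reporter lacking PP7 loops. Expect about half to qualify with one loop and almost none without it. That does not mean the loop is occupied half the time.

Residence time would need separate movies with about 1 nM ligand, frames around 0.3 s apart and no 8 s filter. Before attributing the dark periods to dissociation, she should confirm that dwell is largely insensitive to laser power and falls with a weaker loop.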